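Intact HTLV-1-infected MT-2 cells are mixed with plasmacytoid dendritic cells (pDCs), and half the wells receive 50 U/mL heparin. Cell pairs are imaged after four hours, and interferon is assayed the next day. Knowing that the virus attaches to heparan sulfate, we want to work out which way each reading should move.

Predict that both will rise, and measure transmission separately with reporter T cells. Interferon here follows contact with virions embedded in a surface matrix. Competition requires access to those virions, which the matrix probably restricts. A long, charged heparin chain could still grip both matrix and pDC. Little blocking plus extra adhesion would give more pairs and more sensing, without necessarily changing infection. This reasoning has limited experimental support, so titrate heparin within donors, comparing interferon and pairs / (pairs + single pDCs + single infected cells). Check that responses to a soluble TLR7 agonist stay unchanged.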